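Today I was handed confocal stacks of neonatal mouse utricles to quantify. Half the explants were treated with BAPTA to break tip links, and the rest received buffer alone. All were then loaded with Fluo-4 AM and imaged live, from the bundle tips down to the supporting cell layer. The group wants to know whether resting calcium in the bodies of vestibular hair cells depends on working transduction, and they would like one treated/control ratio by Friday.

I should measure the lower half of each cell body, after confirming where the bright apical spots end. Beneath the cuticular plate, mitochondria and vesicles appear to trap AM-loaded dye, which keeps glowing when transduction stops. A whole-cell outline would mix that fixed signal with the cytosol I care about. If a fraction f of control fluorescence is trapped, a true ratio r reads as f + (1 − f)r, pulling my answer toward no effect.

The guidance comes from chick cochlea, where breaking tip links roughly halves basal fluorescence, so I cannot assume the same boundary or effect size in mouse utricle. I will reslice along each cell's long axis and plot bundle-to-base intensity for several cells per group. My boxes will run from mid-soma to just inside the basal pole, starting lower in both groups if the spots reach further.

After checking for saturation and dropping extruding cells and those with splayed bundles, I will divide mean box intensity by the matched control mean. Friday's number will be an uncalibrated fluorescence ratio.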